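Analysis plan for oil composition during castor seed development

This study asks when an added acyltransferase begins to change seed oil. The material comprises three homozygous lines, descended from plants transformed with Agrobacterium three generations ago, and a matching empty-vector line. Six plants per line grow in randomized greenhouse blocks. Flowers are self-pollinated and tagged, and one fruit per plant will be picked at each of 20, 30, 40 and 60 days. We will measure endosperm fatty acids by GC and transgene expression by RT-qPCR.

All four ages will be sampled as scheduled, with only the usual allowance for natural fruit drop.

Seed age would restrict the design if the gene were delivered by injecting fruits that then had to stay attached for weeks. Injection at 20–30 days causes nearly complete abortion, and even the preferred age of about 40 days costs around half the fruits. Here the seeds inherit the construct and remain unwounded until picked. There is thus no reason to omit the early ages or double the fruit numbers.

The work will proceed as follows.

1. Tagged fruits will be assigned to harvest ages at random, with a few reserves. Any missing fruit and its replacement will be recorded by line.
2. Endosperm from each fruit will be pooled, frozen and divided for RNA and lipid measurements. The plant will be the unit of replication within each line.
3. Expression will be normalized to reference genes checked for stability across seed development.
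4. Fatty acid methyl esters will be prepared with an internal standard and run in random order under coded labels. Samples will be excluded only for documented technical failure.
5. The primary outcome will be ricinoleate as a percentage of total fatty acids. Total fatty acid per seed will be secondary. Values below the quantification limit, which are most likely at day 20, will be flagged.
6. A mixed model will include line, age and their interaction as fixed effects, with block and plant as random effects. Residuals will be inspected, and variances allowed to differ by age if necessary.
7. Each line will be compared with the control at each age, using simultaneous 95% confidence intervals.

We will report the earliest sampled age at which the three lines differ from the control in a consistent direction, alongside their expression profiles.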